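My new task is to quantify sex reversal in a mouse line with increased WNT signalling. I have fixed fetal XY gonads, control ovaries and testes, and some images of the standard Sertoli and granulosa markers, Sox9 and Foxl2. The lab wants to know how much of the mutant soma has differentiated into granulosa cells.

These images arise when an antibody lights up every nucleus containing enough Foxl2, whatever its cell type. In a sex-reversing gonad, that can include supporting-like cells, which may expand and take on ovarian expression. If I count everything with Foxl2 and without Sox9, I risk calling them granulosa. Trimming away interstitium and rete won't solve it, since their marker, Pax8, can extend into the poles.

So I need Pax8 in the same stain, plus Nr5a1 to outline the soma. The cells likeliest to fool me have strong Foxl2 and barely any Pax8, which means my threshold must come from negative-control background.

I'll score each pole, the centre and the mesonephric edge, then calculate 100 × Foxl2 cells negative for both Sox9 and Pax8 / gonadal somatic cells. Recalculating without the Pax8 exclusion will expose the ambiguity.

I can only call these cells candidates. No known marker makes a clean split, the stain is unvalidated, and the expansion is known only from Znrf3 mutants. To establish proportions in our line, I'll request single-cell RNA sequencing of individual gonads with matched XX and XY controls.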